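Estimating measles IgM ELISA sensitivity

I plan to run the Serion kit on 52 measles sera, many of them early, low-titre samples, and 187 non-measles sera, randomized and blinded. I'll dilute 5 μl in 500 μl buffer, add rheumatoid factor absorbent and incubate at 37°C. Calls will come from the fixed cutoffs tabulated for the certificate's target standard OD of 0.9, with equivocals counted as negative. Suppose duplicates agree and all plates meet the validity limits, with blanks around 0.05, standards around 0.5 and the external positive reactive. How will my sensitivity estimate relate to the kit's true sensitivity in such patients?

Let's put two numbers side by side: our cutoffs assume a standard OD of 0.9, but our plates give 0.5. Patient signals should shrink along with the standard, to roughly 55% of their expected values. Passing the validity limits means the run is usable once we adjust for that drop.

Could the choice of calculation really change our calls? Methods that adjust to the measured standard should largely agree, but our fixed cutoffs make no adjustment. If we take an illustrative cutoff of 0.40, a serum that should read 0.60 now reads about 0.33. It becomes equivocal or negative, and we count it as a miss either way. We have effectively raised the threshold about 1.8-fold. Strong positives survive, but many of our sera are low-titre, and each one lost costs nearly two percentage points.

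So we should expect to underestimate the kit's true sensitivity in these patients, probably substantially, while specificity may look slightly better. The exact gap depends on how many sera lie between the proper cutoff and roughly twice it. We should subtract the blank and use the table column matching each plate's measured standard, or the kit's standard-corrected calculation. The same readings can be reclassified without rerunning the sera.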